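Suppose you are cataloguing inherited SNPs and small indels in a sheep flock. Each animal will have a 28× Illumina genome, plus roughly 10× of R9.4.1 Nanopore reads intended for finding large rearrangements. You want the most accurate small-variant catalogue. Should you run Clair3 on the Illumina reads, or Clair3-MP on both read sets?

1. Start with Illumina-only Clair3. In humans at similar depths, the joint pipeline has two to three times its error.
2. Test that choice, since labs get differing results and the loss is only a risk in sheep. Use a truth animal excluded from training, matching your chemistry and depths.
3. Call each platform with its best caller, then both jointly. Score SNPs and indels separately, because totals can hide poor indels.
4. Calculate (1 − joint F1)/(1 − best single-platform F1). Switch only if it is below one for the variants you need.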